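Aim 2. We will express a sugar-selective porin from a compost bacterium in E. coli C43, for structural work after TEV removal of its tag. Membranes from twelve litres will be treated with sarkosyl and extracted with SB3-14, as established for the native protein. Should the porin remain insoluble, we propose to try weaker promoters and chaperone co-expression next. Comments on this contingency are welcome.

The contingency blames the cells for a property measured only after processing. A fractionation step can itself leave protein unextractable, and changing expression may then achieve nothing. Here you would underestimate the folded porin if sarkosyl were responsible, and spend months on new strains.

Please state that sarkosyl pretreatment can keep a porin made in E. coli from dissolving in a detergent that otherwise extracts it, whatever the native protein does. This is known from a single porin and is unexplained, but it should be excluded first.

Before committing twelve litres, compare small portions with and without sarkosyl, using 1% SB3-14 and 5% Elugent, and blot all fractions equivalently. Make direct extraction of total membranes the first fallback. Add a cleavage test as well, because SB3-14 may extract your protein and then inactivate the TEV protease.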